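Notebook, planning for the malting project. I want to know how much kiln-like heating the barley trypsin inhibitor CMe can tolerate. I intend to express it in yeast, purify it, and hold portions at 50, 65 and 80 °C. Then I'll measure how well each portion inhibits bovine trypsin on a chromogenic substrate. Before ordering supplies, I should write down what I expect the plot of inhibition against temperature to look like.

If I rushed this and got a level plot, I might call CMe heat-resistant when my preparation had never inhibited anything. I can expect a decline only if the unheated protein is active.

Related wheat proteins give me reason to check. Recombinant 0.19, CM1 and CM3 from Pichia SuperMan5 inhibit neither commercial trypsin nor α-amylase, probably through misfolding. CM3 from 293T cells also inhibits neither, for unknown reasons, although it inhibits α-glucosidase. For barley CMe, that is a risk and not a prediction.

I'll obtain a native barley inhibitor preparation and titrate it beside fresh CMe, with matched buffer and a mock purification. Dose-dependent inhibition by CMe, with inactive controls, means I keep trypsin. If both preparations fail, I'll examine the assay, enzyme and native material. If only the native one works, I'll run circular dichroism before considering other enzymes, as little helix would point to misfolding.

I'll book the heating series once fresh CMe inhibits and a harshly damaged portion clearly inhibits less.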